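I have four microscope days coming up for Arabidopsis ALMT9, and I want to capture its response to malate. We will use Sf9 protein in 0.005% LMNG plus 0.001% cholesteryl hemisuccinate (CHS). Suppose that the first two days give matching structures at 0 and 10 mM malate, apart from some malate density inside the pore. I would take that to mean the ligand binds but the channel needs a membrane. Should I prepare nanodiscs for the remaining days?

Prepare a batch without CHS before you make nanodiscs. In your buffer, ALMT9 falls into the same two plugged classes whether or not malate is added. Phospholipid blocks the pore, while CHS sits in the lateral fenestrations with its succinate groups in malate sites. Malate still shows up elsewhere in the pore, so the density you describe would not tell you that it had reached those sites.

Here is how I would use the time.

1. Start again from cells or membranes and solubilize in 2% dodecyl maltoside alone. No buffer from here on should contain CHS.
2. Exchange into 0.005% LMNG. Divide the protein between a final buffer with 10 mM malate and one with no malate.
3. Give each sample two microscope days. You need plenty of particles, because upwards of two thirds will still be plugged in malate, with no malate at the entry.
4. After consensus refinement, perform symmetry expansion and repeated classification with alignment turned off. Separate the classes by pore and fenestration density, as their backbones may be almost indistinguishable.
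5. In the malate data, expect two unplugged classes, one narrow and one wide with three bound malates. These appear in detergent at zero voltage, so you don't need a bilayer to see them.
6. Take the malate-free data through exactly the same processing before saying that malate produces either class. Improved resolution and more thorough classification may be part of why they become visible.
7. If you do collect any CHS data, examine R143 and R200 at the entry and W120, Y208 and R226 at the exit for succinate. Well-resolved maps without it would put nanodiscs back on the agenda.

Describe the new classes as unplugged. In simulations they pass anions only with applied voltage and further arginine movements, so calling them conducting would go too far.

Book all four days for the CHS-free pair.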